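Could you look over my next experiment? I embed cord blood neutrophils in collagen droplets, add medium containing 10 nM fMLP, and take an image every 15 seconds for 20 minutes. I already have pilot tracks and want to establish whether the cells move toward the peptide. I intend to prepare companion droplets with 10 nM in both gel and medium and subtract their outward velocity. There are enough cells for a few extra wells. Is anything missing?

Use those wells for droplets without fMLP and droplets with fMLP only in the gel, and change what you subtract. Your companion droplets may contain a shallow gradient pointing the same way as the test gradient, perhaps through adsorption to collagen. Subtracting their movement could understate the attraction.

1. Run all four conditions for each donor at your 15-second interval. Fix one analysis window from the pilots, since the response can fade after about ten minutes.
2. Average the change in distance from the center between frames and divide by 0.25 minutes to obtain outward velocity.
3. Confirm that this is near zero without fMLP, then subtract that value from the medium-only value. Give a confidence interval across donors.
4. Look for negative velocity in gel-only droplets. Its magnitude can differ because exposure histories differ.
5. Estimate chemokinesis as companion speed minus speed without fMLP.

Report the companions' outward velocity too. The evidence for such drift is thin and its cause is unsettled, so measure yours instead of borrowing a correction.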